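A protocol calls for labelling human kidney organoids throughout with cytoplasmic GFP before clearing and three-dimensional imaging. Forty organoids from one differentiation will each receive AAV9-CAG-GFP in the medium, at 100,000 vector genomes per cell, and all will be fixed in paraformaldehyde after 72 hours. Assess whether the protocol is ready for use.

The protocol commits a whole batch to one delivery agent without trying it in the target tissue. Agents known for working in animals can fail in culture, and without an alternative alongside, nothing identifies the agent as the fault.

AAV9 is such an agent, and these organoids are likely to show little or no GFP. The batch would be lost, and the blame might fall on clearing, poor penetration or early fixation.

The protocol should be revised to begin with AAV6, which produces fluorescence over almost the entire organoid at this dose and time. Its advantage may reflect receptor use, but is neither explained nor widely confirmed. A few siblings should therefore receive identical cassettes in AAV6, AAV2 or AAV9 at 100,000 genomes per cell, with others left untreated. They should be imaged live at 72 hours and then sectioned to check the interior, before the forty are committed to the best capsid.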